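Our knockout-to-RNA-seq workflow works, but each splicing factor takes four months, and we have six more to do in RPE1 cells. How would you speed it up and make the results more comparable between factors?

I'd skip cloning and run all six as parallel knockout pools, which should take about six to eight weeks and avoids clonal variation.

1. Electroporate one early-passage RPE1 batch with Cas9 RNPs, using two independent guides per factor and three separate replicates.
2. Include a safe-harbour cutting control in every batch, since RPE1 cells mount a p53 response, plus one previously studied factor as a benchmark.
3. Harvest at matched confluence around days four to six, requiring at least 80% protein loss.
4. Prepare stranded libraries together, sequence 50 to 60 million read pairs each, and use one analysis pipeline.

For essential factors, harvest earlier or use siRNA for 48 to 72 hours. Test the guides and antibodies first, as they're the likeliest holdup.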